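Dear colleague,

Comfort conceals both what a system can do and what it needs. Well-fed Syrian hamsters take months to hibernate in the cold, so a brief watch would suggest that they cannot. Once they are acclimated, cutting their food brings torpor forward, because scarcity is a trigger.

Likewise, a mutant DNA repair protein that fails in cells can work normally with purified partners. A little more salt exposes its defect while sparing the normal protein, possibly by loosening already weak contacts. In both cases, the informative condition makes a demand.

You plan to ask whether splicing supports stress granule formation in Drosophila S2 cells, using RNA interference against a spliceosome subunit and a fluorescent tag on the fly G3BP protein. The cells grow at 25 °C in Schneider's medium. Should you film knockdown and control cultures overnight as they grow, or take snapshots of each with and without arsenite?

Filming extends the observation but demands nothing, so a lost capacity could remain invisible. Your growing cultures resemble the fed hamsters, and the knockdown resembles the mutant awaiting its salt. Two nearly empty movies might persuade you that splicing is irrelevant.

Take the snapshots. In human cancer cells, splicing inhibition suppresses canonical granules, and only a challenge reveals it. I suspect the same in flies, but you must check. Try 0.25 mM arsenite for 30 minutes, adjust until most controls respond, and compare percentages of positive cells. Don't trust the tag alone, because madrasin produces G3BP1 puncta in human cells that lack eIF3b, eIF4B and RPS6 and withstand cycloheximide and ISRIB. Stain for the fly counterparts, and see whether your puncta dissolve in cycloheximide.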